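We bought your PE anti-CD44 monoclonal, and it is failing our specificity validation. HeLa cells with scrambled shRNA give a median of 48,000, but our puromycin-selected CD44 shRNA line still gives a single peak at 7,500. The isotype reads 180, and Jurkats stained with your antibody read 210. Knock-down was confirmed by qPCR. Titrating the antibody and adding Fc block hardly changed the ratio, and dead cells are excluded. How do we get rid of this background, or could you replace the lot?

The 7,500 is almost certainly real CD44 remaining on your knock-down cells, so a replacement lot should give the same result. Your CD44-negative Jurkats read 210 against an isotype of 180, which supports specificity, as does the unchanged ratio after titration and Fc block.

After subtracting the isotype, your shRNA line retains about 15% of control staining. An 85% knock-down is a good result, but CD44 is so abundant on HeLa that the remainder is still bright. The single peak suggests fairly uniform, partial silencing.

To complete your validation:

1. Report the 85% reduction alongside the Jurkat result, using a saturating antibody concentration. Avoid setting your negative gate on the shRNA line.
2. For independent confirmation, stain with a second CD44 clone or run a western blot. A similar residual fraction would confirm remaining protein, which qPCR cannot measure.
3. If your criteria require complete loss in HeLa, use a CRISPR knockout. An edited pool stained after 7 to 10 days is usually enough to show a distinct population near the isotype.

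If you need lower CD44 for functional work, try a second shRNA or sort the dimmest cells. Should a confirmed knockout still stain, please send us the plots and lot number, as that would warrant investigating the antibody.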